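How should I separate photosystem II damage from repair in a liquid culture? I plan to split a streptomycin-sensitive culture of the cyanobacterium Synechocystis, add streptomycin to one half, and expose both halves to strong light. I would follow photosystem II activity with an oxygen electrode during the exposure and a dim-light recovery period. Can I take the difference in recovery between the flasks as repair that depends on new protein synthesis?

Your curves arise from two opposing processes. Light inactivates photosystem II, and the cells restore it by making new protein, chiefly D1. The untreated flask shows the balance of the two, while the flask with translation blocked shows damage without that replacement.

This reading runs into trouble in detached Arabidopsis, pea and tobacco leaves, where streptomycin also slows the epoxidation of zeaxanthin back to violaxanthin. Your organism, however, is Synechocystis. It contains zeaxanthin but has no violaxanthin cycle, so there is no such reconversion for the drug to slow, whatever the mechanism in leaves. The usual comparison applies.

1. Grow the culture to mid-exponential phase and divide it into matched flasks at the same chlorophyll concentration. Use independent cultures as replicates.
2. Add streptomycin at your usual translation-blocking dose to one flask of each pair, and the same volume of water to the other. Preincubate both in dim light.
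3. Measure starting activity as light-saturated oxygen evolution with an artificial photosystem II electron acceptor, such as 2,6-dichloro-p-benzoquinone.
4. Expose the flasks to the same strong light, temperature and mixing, and assay aliquots at regular intervals.
5. Transfer them to dim light and keep sampling until the untreated cells level off.
6. Express each reading as a fraction of that flask's starting activity.
7. Fit the treated flask's decline during exposure to activity = exp(−kt), where t is time and k is the photodamage rate constant.
8. For each flask, subtract the activity at the end of exposure from the activity at each recovery time. Then subtract the treated flask's gain from the untreated flask's gain.

Expect the untreated cells to regain activity and the treated cells to regain little. Report k as your measure of damage and the difference in regained activity as repair dependent on protein synthesis.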